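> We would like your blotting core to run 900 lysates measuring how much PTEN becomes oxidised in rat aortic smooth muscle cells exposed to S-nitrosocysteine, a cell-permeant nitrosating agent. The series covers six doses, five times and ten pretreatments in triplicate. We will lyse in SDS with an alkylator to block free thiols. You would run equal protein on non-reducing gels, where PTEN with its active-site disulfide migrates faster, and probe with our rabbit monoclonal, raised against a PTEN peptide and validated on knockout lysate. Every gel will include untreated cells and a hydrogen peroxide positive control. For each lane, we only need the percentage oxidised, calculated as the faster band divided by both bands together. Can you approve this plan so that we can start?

Let's see what has to be true for that fraction to mean percentage oxidised. Loading errors cancel within a lane, so they don't trouble me. Oxidation after lysis would, but SDS with an alkylator addresses it, and your untreated lanes would reveal a general failure. S-nitrosocysteine can also leave nitrosylated PTEN that runs with the reduced band, though that only means your number describes the disulfide form, which is the one you have chosen to measure.

What about adding the two bands together? That assumes a molecule gives the same signal in either position. Yet they separate precisely because they differ in structure, and one carries alkyl groups on cysteines that are bonded in the other. They could transfer, stick to the membrane or expose the epitope differently. A peptide antibody sounds safe on a denaturing blot, and as I recall many PTEN antibodies bind the tail, far from the active site. But you haven't given the epitope, and a monoclonal depends entirely on that one site.

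Would your controls catch a bias? The knockout shows that the signal is PTEN, and peroxide shows that the faster form is detectable. Neither shows equal detection. If the oxidised form gave a third as much signal, a true 50% would read as 25%, with tidy triplicates and convincing dose curves. The ranking would survive, but the percentages and half-maximal doses would not. I can't say this is happening, only that nothing planned would expose it, and it is cheap to test.

So I would take untreated, strongly peroxide-treated and top-dose S-nitrosocysteine lysates, and run each with and without reducing agent at equal loading, over a short dilution series on one membrane, keeping the reduced lanes well apart. If both forms are detected equally, the summed bands should match the single band after reduction. A mismatch would point to unequal detection or PTEN hiding in larger disulfide complexes.

I'll approve that pilot now, and the 900 unchanged if the totals agree. Otherwise, we fix the detection before running them.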